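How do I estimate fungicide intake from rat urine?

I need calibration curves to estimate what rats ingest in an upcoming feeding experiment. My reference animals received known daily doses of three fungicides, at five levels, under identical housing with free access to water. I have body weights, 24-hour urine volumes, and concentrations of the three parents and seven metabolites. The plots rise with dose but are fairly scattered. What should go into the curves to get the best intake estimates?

Build them on concentration unless an analyte gives you good reason to change. It is tempting to convert everything to daily amount excreted to remove dilution, but that can weaken the dose relationship for most of a mixed panel, and your intake estimates would inherit the loss.

Identical housing and whole-day collection have probably evened out much of the dilution. Multiplying by volume leaves differences in absorption, metabolism and assay recovery in place, and adds error from urine that never reached the tube. Parents and lipophilic metabolites are especially doubtful candidates, since their concentrations may hardly respond to flow. Even polar metabolites may improve by just a few hundredths in R², or get worse.

Work through this for each analyte.

1. Plot volume against dose. A trend means conversion would alter your signal as well as your noise.
2. Compute amount = concentration × volume. If you dosed per kilogram and weights differ, try amount per kilogram too.
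3. For detected values, take logs of concentration and volume and subtract their dose-group means. Call the residuals c and v. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v).
4. Regress c on v. A slope of −1 means pure dilution, and zero means no dependence on flow. Conversion reduces log-scale scatter only below −0.5.
5. Fit concentration and amount against dose in the same rats. Bootstrap rats within dose groups for an interval on the R² difference, and adopt amount only for a convincing gain.
6. Look at rank correlation and whether neighbouring doses separate. A curve that flattens at the top cannot distinguish high intakes, however well you handle dilution.

The evidence for those expectations is limited and the explanation is unproven, so let your own comparison decide. Don't carry the sizes over to spot samples, people or treatments affecting the kidneys. If you later want the fraction of dose excreted, you will need amounts regardless.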